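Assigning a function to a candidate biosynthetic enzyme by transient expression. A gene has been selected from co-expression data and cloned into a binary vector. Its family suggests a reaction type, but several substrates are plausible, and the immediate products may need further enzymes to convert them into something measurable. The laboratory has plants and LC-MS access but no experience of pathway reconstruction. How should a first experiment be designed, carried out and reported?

Express the candidate in Nicotiana benthamiana with the known upstream enzymes and the likely downstream ones, and compare that full set with the same mixture lacking the candidate. This supplies substrate and gives an elusive intermediate the chance to become measurable. Also include the upstream set with and without the candidate, the candidate alone and a GFP control. If upstream genes are unknown, infiltrate each plausible substrate at 0.1 to 1 mM on day three, feeding the controls too.

Downstream enzymes can make a little product from host intermediates, and an active introduced enzyme may lower that background, as can happen with CYP79s in glucosinolate pathways. To check whether yours behaves this way, also run the full set with a related enzyme of different specificity in the candidate's place, if you have one.

Put each sequenced construct into its own Agrobacterium culture, for example in GV3101. Resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for two hours. Mix at an OD600 of about 0.2 per strain, including p19, and replace omitted strains with GFP to keep the total constant. Infiltrate plants four to five weeks old, using comparable leaves on at least four plants per treatment. It is worth running one known pathway step first, to show that both expression and detection work.

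Harvest on day five, freeze and grind, and extract 100 mg in 0.5 mL of 80% methanol with an internal standard. Run samples in random order on a C18 column in both ion modes, with blanks and a pooled sample. Look for predicted products and substrate depletion, then search untargeted for features that depend on the candidate. Include hexose, malonylhexose and glutathione conjugates, because the leaf often modifies new compounds. If nothing appears, confirm that substrate and protein are present before trying other partners or an assay using yeast or purified enzyme.

Report the sequence accession, constructs, gene combinations, growth conditions and analytical settings, with chromatograms on common scales and unsubtracted values for individual plants beside the controls. Treat a product at background level as unresolved, since it could come from host or candidate. Call a product identified only with matching retention time and MS/MS from a standard, or with NMR. The result shows what the enzyme can do with those partners, while its native role needs evidence from the source plant, such as silencing.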